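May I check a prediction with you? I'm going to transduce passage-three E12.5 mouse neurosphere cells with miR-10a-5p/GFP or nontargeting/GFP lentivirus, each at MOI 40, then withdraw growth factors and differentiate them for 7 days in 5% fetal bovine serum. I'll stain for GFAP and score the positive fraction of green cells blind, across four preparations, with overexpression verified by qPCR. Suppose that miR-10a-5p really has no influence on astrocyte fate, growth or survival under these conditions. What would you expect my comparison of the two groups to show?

Picture what one of your cells goes through. It is dissociated from its sphere and, over the next few hours, meets a heavy dose of virus. It may sense the incoming particles, pause its cycle and then spend a few days building up GFP. That stress could kill some cells or nudge survivors towards GFAP expression. However, a cell in the control well meets the same dose and makes the same reporter. To separate your groups, one stock would have to be substantially more toxic or inflammatory, which is unlikely if both were prepared and titred alike.

The cell also has to process a hairpin, which could compete with its own microRNAs or alter how green it looks. A matched nontargeting hairpin imposes much the same burden. A brightness difference would matter only if it hid a sizeable, fate-biased share of cells in one arm, and at this MOI most transduced cells should be comfortably detectable.

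Then its growth factors disappear and serum arrives. Within hours it attaches and receives astrocyte-promoting signals, including BMP activity. Fresh E12.5 progenitors are mostly neurogenic, but by passage three many have become competent to make glia, and seven days gives them time to accumulate GFAP. The integrated vector stays with the cell and its daughters, so the green cells you fix still represent the transduced population. Serum could mask a subtle fate effect, but under your supposition there is none to mask, and neither group has a growth or survival advantage.

I would expect essentially the same GFAP-positive fraction among green cells in both groups, probably a substantial one. The baseline may move between your four preparations, but the paired differences should scatter around zero, even with qPCR showing strong miR-10a-5p overexpression.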